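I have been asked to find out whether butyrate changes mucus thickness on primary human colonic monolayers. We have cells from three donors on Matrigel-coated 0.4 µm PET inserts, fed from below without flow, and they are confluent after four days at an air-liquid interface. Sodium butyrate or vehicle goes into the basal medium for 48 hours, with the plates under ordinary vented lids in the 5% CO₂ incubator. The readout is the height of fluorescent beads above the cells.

Will these inserts carry the cells through the exposure? Colonic sheets on this membrane can look healthy in air, then develop damaged patches when the apical side becomes anaerobic, and largely die or detach once bacteria are added. For that kind of experiment I would grow them on 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel.

These plates have vented lids, however, so the apical surface meets incubator air throughout. Butyrate is a bacterial product, but I am adding only its salt. This is an aerobic, bacteria-free culture, which the standard membrane supports well. I will use the monolayers we already have.

I will assign butyrate and vehicle within each donor and keep the growth factors identical, since withdrawing them thickens mucus by itself. At 48 hours I will add 1 µm beads and measure their height at both the center and the edge, because thickness varies across an insert. After a routine check of coverage, I will report the difference from vehicle for each donor.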